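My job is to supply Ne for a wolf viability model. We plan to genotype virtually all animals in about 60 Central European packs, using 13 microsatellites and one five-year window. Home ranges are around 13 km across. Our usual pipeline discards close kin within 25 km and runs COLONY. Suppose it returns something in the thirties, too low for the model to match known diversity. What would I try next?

Most people would ask whether I had pooled too many generations, but five years is about one for wolves. I'd look instead at the preprocessing, which selects on kinship just before kinship is measured. A correction entangled with the measurement can introduce its own error, so applying more of it needn't bring me closer to the truth.

The tempting move would be to blame leftover siblings and go out to 40 km. Sibling frequency and Ne are inversely related, after all. But 25 km is already about two home ranges, and in a near-census of wolves it can give an estimate some 40% below the one at 10 km. I couldn't have deduced that. It has no established explanation and comes from only one population. Still, a loss of that size would turn 60 into 36, and the model would forecast inbreeding too early.

So my next move would be to shorten the distance to one home range. I'd thin first-degree pairs at 13 km, bracket that with 10 and 15 km, and list the sample sizes beside the estimates, including the original run. Pack number gives me a rough demographic expectation of 60, taken from the window's final years if the population is growing. If completed life histories are available, I'd sharpen that with the mean and variance of offspring that establish territories. The modellers would get the estimate from the distance that best tracks this independent figure.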